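A probiotic E. coli strain taken from rich broth can die in blood serum, while the same strain taken from glucose minimal medium multiplies there. The mechanism is unknown, but testing only broth cultures overstates safety. The general point is that an organism's last diet can shape its performance after that diet has ended.

**Exercise**

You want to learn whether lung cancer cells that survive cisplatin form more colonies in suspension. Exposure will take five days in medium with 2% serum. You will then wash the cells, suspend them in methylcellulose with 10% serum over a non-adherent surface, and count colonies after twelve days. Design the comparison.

**Solution**

The medium changes just before measurement, and the cells' condition may lag behind it. The exposure medium stands for the bacterial broth, and methylcellulose for the killing test. If sparse feeding handicaps untreated cells, retained ability in survivors could pass for acquired ability.

Soft agar gives grounds for this suspicion. Otherwise competent LS174T colorectal cells form almost no colonies after five days in 3% serum, and 10% in the gel fails to revive that growth. Why is unknown, so your line and matrix need their own check.

Grow vehicle and drug arms at both 2% and 10% from seeding, and plate equal viable numbers in triplicate. The two vehicle arms should reveal any suppression. Whereas a safety tester takes the highest survival, you need both baselines, so report the treated-minus-vehicle difference separately at each serum level.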